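Benchmarking stem-cell-derived lung cells against primary cells is meant to show how alike they are. Yet the supporting fibroblasts that primary cells need make the derived cells lose identity markers, so culturing both identically understates the resemblance.

Neuroscientists meet a similar difficulty when seeking a doughnut-shaped pattern in recorded and simulated neural activity. Keeping only the busiest moments favours recordings, whereas random sampling favours simulations without rhythms. In both fields, uniform treatment suits one candidate better.

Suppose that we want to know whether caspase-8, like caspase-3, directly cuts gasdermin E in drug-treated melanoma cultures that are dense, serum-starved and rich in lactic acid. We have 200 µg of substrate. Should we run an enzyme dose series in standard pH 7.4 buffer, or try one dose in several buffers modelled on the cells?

The first option holds both enzymes to one condition, as the fibroblasts and sampling rule did for their candidates. If these cells acidify, it could consume the substrate and leave caspase-8 looking irrelevant. Unlike the lung cultures, however, the assay should reproduce the cells' state, whichever enzyme that favours.

Take the second option. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, and appears to bypass caspase-3 in acidified cells. The evidence is slim and the reason unknown. Incubate 2 µM substrate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5. Then measure intracellular pH and run any dose series there.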